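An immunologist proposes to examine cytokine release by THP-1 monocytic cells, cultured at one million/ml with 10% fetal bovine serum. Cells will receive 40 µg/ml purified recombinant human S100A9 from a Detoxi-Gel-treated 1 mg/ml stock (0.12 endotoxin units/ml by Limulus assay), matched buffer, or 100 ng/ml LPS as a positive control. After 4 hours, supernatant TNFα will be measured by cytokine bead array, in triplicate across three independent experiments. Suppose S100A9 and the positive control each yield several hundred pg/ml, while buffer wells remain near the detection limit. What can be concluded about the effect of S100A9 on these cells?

My first thought is endotoxin, because recombinant proteins often carry it and LPS would give this same readout. The stock is diluted 25-fold to reach 40 µg/ml, so 0.12 endotoxin units/ml becomes about 0.005 units/ml in the wells. At roughly ten units per nanogram, that is 0.5 pg/ml LPS, some 200,000-fold below the positive control. The control may well be saturating, but undifferentiated THP-1 cells generally need hundreds of pg/ml or more to respond strongly. The measured contamination is far too small.

Could the Limulus assay be missing something? Proteins can mask LPS, and the assay does not detect bacterial lipopeptides. However, masking would have to hide something like a thousandfold excess in a preparation already treated to remove endotoxin, and nothing here suggests substantial lipopeptide carryover from purification. I consider both unlikely explanations. The matched buffer covers the vehicle, and roughly 3 µM S100A9 is a plausible concentration for stimulating innate receptors, with four hours being enough for TNFα secretion.

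I would conclude that this S100A9 preparation stimulates THP-1 cells to release TNFα within four hours, and that the protein itself is very probably responsible. At the doses tested, it produces about as much TNFα as 100 ng/ml LPS, which does not imply equal potency or identify the receptor. Showing that protease digestion abolishes the activity would strengthen the attribution, but the reading is sound as it stands.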